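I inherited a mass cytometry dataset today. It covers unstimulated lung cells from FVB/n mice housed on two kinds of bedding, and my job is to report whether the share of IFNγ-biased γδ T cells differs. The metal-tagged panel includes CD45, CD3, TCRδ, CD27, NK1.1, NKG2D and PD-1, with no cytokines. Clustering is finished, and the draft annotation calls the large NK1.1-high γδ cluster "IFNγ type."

I need to reassign the clusters by CD27 before counting anything. The draft label makes sense for C57BL/6J, where NK1.1 runs higher on CD27⁺, IFNγ-biased cells. In FVB/n the relationship is inverted, with more NK1.1 on CD27⁻, IL-17-biased cells, particularly the abundant Vγ6⁺ population of the lung. That is a property of the mice, so reading metals instead of fluorescence will not remove it.

Within live, single CD45⁺ CD3⁺ TCRδ⁺ events, I will divide the CD27⁺ count by the total for each animal and compare bedding groups. NK1.1-negative events stay in the numerator. NKG2D cannot rescue the old annotation, because it leans toward CD27⁻ cells in both strains.

Next I will inspect that large cluster. If it lacks CD27 and has high CD3 and PD-1, it is probably Vγ6⁺.

The evidence for this inversion is modest, and these files cannot show cytokine production. I will request fresh cells for stimulation and IFNγ and IL-17A staining, and describe my readout as the CD27⁺, IFNγ-biased fraction.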